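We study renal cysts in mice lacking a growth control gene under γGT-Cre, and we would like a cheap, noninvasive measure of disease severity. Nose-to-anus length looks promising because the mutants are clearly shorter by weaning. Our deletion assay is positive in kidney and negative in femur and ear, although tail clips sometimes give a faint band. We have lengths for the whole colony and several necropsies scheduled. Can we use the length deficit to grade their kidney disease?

The band in tail clips, alongside negative ears, deserves attention. A tail clip can contain vertebral tissue, and γGT-Cre can recombine in the spine without doing so in femur. Negative ears argue against germline deletion, leaving regional activity as a possibility. A mouse shortened by malformed vertebrae could then be graded as severely ill despite mild cysts.

At the necropsies, take lumbosacral vertebrae, cord and skinned tail vertebrae before handling the kidneys, using clean tools. Run your deletion assay on each from several mutants. Beforehand, X-ray mutants and controls for wedging and fusion, even if their tails are straight. Record tail curls in new litters and compare defect frequencies between genotypes.

If you find spinal deletion or deformity, set body length aside and grade disease by kidney ultrasound and renal function. To follow systemic growth, measure an excision-negative limb bone along with minerals and hormones. This driver's spinal activity is poorly characterized and may be harmless for your gene. If the spines prove clear, you can go on to validate length against cyst burden.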